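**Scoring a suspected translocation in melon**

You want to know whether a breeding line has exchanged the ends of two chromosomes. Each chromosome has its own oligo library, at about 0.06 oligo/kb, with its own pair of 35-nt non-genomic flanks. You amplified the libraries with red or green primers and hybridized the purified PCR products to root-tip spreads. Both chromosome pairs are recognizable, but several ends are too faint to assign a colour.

**Likely cause:** Each bound strand carries only one dye, so a sparsely covered exchanged segment can go unseen.

**Remedy:** Add four labelled secondary oligos per library before scoring. Ordering just one per flank leaves half the sites empty, because both PCR strands bind the chromosome and the second carries the reverse complements of the flanks.

Trim the 2 nt bordering the genomic segment from each flank. Order both 33-mers and both reverse complements, with that library's fluorophore at both ends, and premix at 10 µM. Use about 1 µL of each probe and premix in 18–20 µL of standard hybridization mix. Denature together, apply to the denatured slide, incubate overnight at 37°C and wash normally.

Complementary secondaries can pair in solution, but this does not cancel the gain. The ceiling becomes five dyes per strand, against an average of three with two secondaries.

**Confirm:** Evidence across species is thin, so compare zero, two and four secondaries on a normal line at identical exposure. Repetitive ends without oligos will remain unscorable.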